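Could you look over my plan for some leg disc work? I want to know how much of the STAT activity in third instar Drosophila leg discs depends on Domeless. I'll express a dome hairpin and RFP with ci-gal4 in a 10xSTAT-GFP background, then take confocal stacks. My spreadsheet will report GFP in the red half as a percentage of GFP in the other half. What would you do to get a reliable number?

Most people would start with that within-disc percentage, since it cancels differences in mounting and imaging. It only works if the untargeted half stays normal. In the wing disc, JAK/STAT limits production of its ligand Unpaired, so anterior dome knockdown raises the ligand and overstimulates the posterior. Nobody should assume either outcome for leg discs, where this hasn't been established, so build in a separate baseline.

1. Alongside your cross, raise larvae with the driver, RFP and reporter but no hairpin.
2. Dissect the same leg pair at the same stage, and use identical confocal settings.
3. Subtract background, then divide each compartment's GFP by the mean for the matching region in control discs.
4. Look at the posterior result. If it is above the control level, the within-disc percentage overstates your knockdown and conceals a response in the neighbours. If it matches, you can use the posterior as a baseline for this driver and stage.

Until you have that comparison, report knockdown anterior as a percentage of control anterior, with the posterior listed separately.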